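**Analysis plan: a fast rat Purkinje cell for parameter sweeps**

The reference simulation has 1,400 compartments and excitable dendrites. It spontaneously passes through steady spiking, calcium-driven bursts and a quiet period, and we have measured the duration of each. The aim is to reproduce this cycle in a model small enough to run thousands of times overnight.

The steady phase depends on electrical separation between soma and excitable dendrites. Collapsing branches shortens the tree and can erase that phase, and extra dendritic load is no substitute for distance. We will therefore join the soma to the collapsed tree through one active dendritic cylinder, initially 400 µm long and 3 µm wide. These dimensions are provisional, so we will tune length at our axial resistivity against all three reference phases. If bursts begin immediately, we will lengthen it. If they vanish, we will test both shorter and longer versions.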